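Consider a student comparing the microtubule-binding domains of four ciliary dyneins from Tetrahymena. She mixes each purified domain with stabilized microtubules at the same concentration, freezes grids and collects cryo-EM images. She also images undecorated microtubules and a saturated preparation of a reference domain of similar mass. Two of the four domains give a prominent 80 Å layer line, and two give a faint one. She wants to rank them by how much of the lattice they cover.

A layer line arises when molecules at regular intervals scatter in phase. Its intensity therefore depends on both occupancy, f, and root-mean-square axial displacement, σ, roughly as f² × exp(−4π²σ²/80²). A complete coat that wanders by 15 Å resembles a rigid half coat, so the faint lines cannot settle the ranking.

Coverage is better judged from the mass outside the wall. Align and sum segments in real space, regardless of how decorated they look. Average along the axis, match protofilament number and defocus, and scale to the tubulin wall. Integrate the outer density, M, widely enough to capture blurred protein, and calculate C = (M − M_bare)/(M_saturated − M_bare).

Rank the domains by C, using saturated replicates and bootstrapping over micrographs to judge which differences matter. Substantial density with a faint line signifies disordered binding.

This score still needs validation against controls, and extremely mobile protein can escape it. Confirm low or conflicting values by co-sedimentation in the imaging buffer, with a microtubule-free tube for comparison.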